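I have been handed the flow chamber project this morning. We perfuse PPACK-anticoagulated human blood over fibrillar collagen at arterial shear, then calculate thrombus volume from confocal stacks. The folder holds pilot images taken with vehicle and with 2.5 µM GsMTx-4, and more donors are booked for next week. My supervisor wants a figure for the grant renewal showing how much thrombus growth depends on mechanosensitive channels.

What else could this dose inhibit? It cuts P2X1 calcium responses by about 40%, and ectonucleotidases keep P2X1 working in blood, where it helps thrombi grow. The pilot design could therefore credit mechanosensitive channels with too much. I need P2X1 fully blocked on both sides of my comparison.

I will split each donation into four solvent-matched arms: vehicle (C), GsMTx-4 (G), 1 µM NF449 (N), and both drugs (NG). My main figure, calculated per donor, will be 100 × (1 − NG/N). I will also give 100 × (N − NG)/C, labelled as a share of untreated volume.

First I must confirm that NF449 abolishes the response to 10 µM α,β-methylene ATP. That needs Fura-2-loaded washed platelets, external calcium and 0.32 U/mL apyrase to prevent desensitisation. I will test our GsMTx-4 alongside, since the 40% is only a guide.

If NG falls below N, the peptide acts beyond P2X1. The renewal will call that the P2X1-independent, GsMTx-4-sensitive component, because I cannot claim Piezo1 without genetic evidence.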